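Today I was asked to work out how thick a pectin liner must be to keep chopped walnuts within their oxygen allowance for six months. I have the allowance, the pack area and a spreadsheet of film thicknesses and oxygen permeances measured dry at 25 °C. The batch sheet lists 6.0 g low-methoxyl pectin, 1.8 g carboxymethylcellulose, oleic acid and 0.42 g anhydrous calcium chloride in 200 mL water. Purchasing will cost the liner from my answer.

I could scale the thickness straight from the spreadsheet, but that might commit us to a needlessly leaky material. Calcium links pectin through ionized carboxyl groups, whose fraction is about 1/(1 + 10^(3.5 − pH)). Chloride takes an unbuffered mix to around pH 3.5, where only half are available. Propionate brings it nearer 4.8, where almost all are, which probably explains why it tends to give a tighter film.

So I need to settle the salt first.

1. I will match the moles of calcium with 0.42 × 1.68 = 0.71 g anhydrous calcium propionate. Extra calcium could crack the liner.
2. I will dissolve it in 50 mL of the batch water, add it gradually and stir hard for 30 minutes at 75 °C.
3. After cooling, I will look for pH 4.4–5.0, cast, and dry at 40 °C for 18 hours.
4. Since not every lab sees a benefit, I will measure replicates of both recipes at warehouse humidity, multiplying permeance by thickness to get permeability.

The required thickness is then the better film's permeability divided by the highest permeance the walnuts' allowance permits.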